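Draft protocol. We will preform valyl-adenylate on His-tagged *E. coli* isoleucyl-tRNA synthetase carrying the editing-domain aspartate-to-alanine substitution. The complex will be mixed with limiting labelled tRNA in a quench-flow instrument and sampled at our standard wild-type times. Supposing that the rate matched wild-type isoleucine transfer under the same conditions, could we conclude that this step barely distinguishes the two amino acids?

Comments. A disabled protein is standing in for the normal one, which misleads whenever the alteration spills over into the process being measured. In the *Streptomyces griseus* orthologue, this substitution slows transfer itself, so such a comparison mixes the effects of mutation and substrate.

Your enzyme, however, is from *E. coli*, where the substitution is known to leave transfer unchanged. Its slowing appears only over repeated turnovers, and your design observes just one. Matching rates would support your conclusion, so proceed as drafted.

1. Collect replicate time courses at the standard times.
2. Fit each to a single exponential.
3. If the rates agree within reasonably narrow errors, report little or no discrimination at the transfer step.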